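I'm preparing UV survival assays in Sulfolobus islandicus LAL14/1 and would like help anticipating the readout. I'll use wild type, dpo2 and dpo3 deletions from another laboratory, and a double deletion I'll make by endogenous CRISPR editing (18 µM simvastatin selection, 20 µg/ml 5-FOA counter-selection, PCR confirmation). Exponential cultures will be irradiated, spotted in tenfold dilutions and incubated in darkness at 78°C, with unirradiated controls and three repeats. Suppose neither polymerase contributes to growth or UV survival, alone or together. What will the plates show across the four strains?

With both polymerases dispensable, any difference would have to come from something else the strains carry. They have different histories, so a stray mutation from construction or passage is possible. To show on tenfold spots, though, it would have to shift survival severalfold or clearly slow growth. Sulfolobus has a fairly ordinary point mutation rate, and although its insertion elements can move, few changes would hit UV repair. That would be worth pursuing with an independent clone or complementation if one strain stood out, but it is no reason to expect one to.

The other thing to consider is 5-FOA, which selects cells lacking pyrEF function. Your double deletion will therefore need uracil, as may the single deletions and their parent. Using the matched parent as wild type and including uracil in all media, as is routine, removes that difference. Comparing each strain with its own unirradiated spots also allows for small differences in plating efficiency.

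You should see essentially the same pattern in all four strains. Unirradiated spots should grow to about the same dilution with similar colony sizes. As the UV dose rises, growth should disappear from the most dilute spots in parallel, with the double deletion no worse than the singles or wild type. Expect some scatter in the last spot with colonies, but no consistent offset across repeats. Keep the handling after irradiation dim as well, to avoid photoreactivation. Matching plates would exclude a large survival defect, although they could miss one of twofold or so.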